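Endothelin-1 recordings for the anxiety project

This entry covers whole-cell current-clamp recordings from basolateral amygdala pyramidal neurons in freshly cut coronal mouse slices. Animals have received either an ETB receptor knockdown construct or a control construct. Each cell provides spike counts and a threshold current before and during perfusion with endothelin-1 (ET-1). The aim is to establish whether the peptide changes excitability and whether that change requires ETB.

Slice recordings come from tissue whose vessels can still constrict. At 1 nM ET-1 or more, they narrow, recordings deteriorate and spiking stops, so silence cannot be credited to neuronal receptors.

1. Make a 100 nM intermediate by serial dilution, so that volumes are easy to pipette. Per 50 mL of bath, 25, 50 and 100 µL yield 50, 100 and 200 pM.
2. Image a large neighboring vessel before and during each dose, using fresh slices to avoid carryover. Go lower after any narrowing or drift.
3. Select the highest dose that preserves vessel diameter and keeps series resistance within 15% of baseline for 30 minutes. Expect about 200 pM, but verify this, because supporting evidence is sparse.
4. Deliver 500 ms steps from 0 to 500 pA, with time-matched vehicle to track rundown. Firing should decline yet persist with sufficient current.
5. Compare constructs at this dose. If adding BQ-788, also test it alone, since it can increase firing.
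6. Repeat any nanomolar silencing at 200 pM or less. Controls cannot validate it, because vehicle causes no constriction and antagonists also act on vessels.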